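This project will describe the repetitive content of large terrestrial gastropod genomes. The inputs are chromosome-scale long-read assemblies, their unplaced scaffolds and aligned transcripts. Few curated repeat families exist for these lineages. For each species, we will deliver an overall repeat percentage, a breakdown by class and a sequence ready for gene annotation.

RepeatMasker will be run with a RepeatModeler library, built with LTR discovery and supplemented from Dfam. Because this targets interspersed elements and short tandem units, most satellite sequence may go undetected.

Every assembly will therefore receive a dedicated tandem search. Interspersed repeats will be hardmasked in a working copy, which Tandem Repeats Finder will scan using `2 7 7 80 10 50 500 -d -h -l 10`. The maximum period will become 2000 if that appreciably improves coverage on a test chromosome.

Hits will be converted to zero-based BED and merged with the RepeatMasker intervals. This union will determine both total content (union length divided by assembly length) and the softmask applied to the original sequence. Added tandem bases will be tabulated separately. Their typical share is poorly known, so no correction factor will be assumed.

Class percentages will be reported as ranges across this pipeline and HiTE, even where interspersed totals coincide. Unplaced scaffolds will be summarized separately, with long, nearly repeat-free ones checked for bacterial origin before inclusion. We will inspect unmasked sequence for periodicity and verify that transcript-supported coding exons remain largely unmasked.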